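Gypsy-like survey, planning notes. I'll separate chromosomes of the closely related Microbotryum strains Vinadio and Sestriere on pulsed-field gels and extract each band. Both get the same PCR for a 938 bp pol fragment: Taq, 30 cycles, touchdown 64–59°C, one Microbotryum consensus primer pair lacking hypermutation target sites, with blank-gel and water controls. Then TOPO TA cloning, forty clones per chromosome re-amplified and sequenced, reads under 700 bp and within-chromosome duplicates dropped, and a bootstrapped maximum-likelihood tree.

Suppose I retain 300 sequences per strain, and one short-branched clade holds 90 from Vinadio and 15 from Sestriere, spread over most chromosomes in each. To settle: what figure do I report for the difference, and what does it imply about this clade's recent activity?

If this survey misled you despite clean blanks, I would first suspect the step where clones become counts of elements. Taq will introduce very roughly one or two errors per 938 bp clone, so repeated samples of one locus can escape the duplicate filter and form a short-branched cluster. That could inflate the number of apparent copies considerably. However, both strains get the same errors, so these would not readily create 90 versus 15 without an underlying difference in templates. Nor would resampling one locus put it on most chromosomes. That would also require substantial carryover between bands, and trace smearing should compete poorly with each band's own elements.

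The other blind spot is that you measure shares of an amplified pool. The clade could look rare in Sestriere because its copies prime badly or because other elements dilute them. Dilution alone would require about eight times as much amplifiable background, while poor priming would require a strain-specific mismatch shared across dispersed copies. Neither is the likeliest explanation in close relatives amplified with the same primers, especially as you have avoided hypermutation targets and recover the clade widely in both.

I would report that the clade makes up 30% of retained sequences in Vinadio and 5% in Sestriere, a sixfold difference in representation, or 25 percentage points. Together with the short branches and chromosomal spread, this supports greater relatively recent proliferation or retention in Vinadio, with expansion the likeliest reading. It does not establish sixfold more genomic copies, a sixfold transposition rate or activity today. Check that the Vinadio share holds after collapsing within-chromosome sequences differing by only a few bases, and avoid dating the expansion from terminal branches that include Taq errors. A copy-number claim would need clade-specific qPCR against a single-copy gene, or genomic read depth.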